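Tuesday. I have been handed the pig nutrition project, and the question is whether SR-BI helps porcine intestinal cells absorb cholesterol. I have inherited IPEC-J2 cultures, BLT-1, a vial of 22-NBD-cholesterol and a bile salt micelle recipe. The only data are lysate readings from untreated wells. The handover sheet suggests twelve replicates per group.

I must settle the tracer first, since replication cannot recover activity that NBD hides. In micelle-fed Caco-2, BLT-1 spares NBD signal yet lowers 21-methylpyrenyl-cholesterol uptake by over 60%. Reports are mixed and pig cells may differ, so I'll pilot both probes with and without inhibitor, then calculate replicates from whichever responds.

Can NBD be my passive control? High-dose ezetimibe in Caco-2 and SR-BI deletion in mouse macrophages can both depress its uptake. I'll decide after testing carriers, ezetimibe and SR-BI or NPC1L1 knockdown here.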